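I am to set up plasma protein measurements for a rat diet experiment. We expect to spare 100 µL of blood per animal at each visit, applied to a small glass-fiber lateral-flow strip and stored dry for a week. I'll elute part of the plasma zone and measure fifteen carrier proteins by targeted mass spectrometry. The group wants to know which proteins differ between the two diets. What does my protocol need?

Above all, it needs a defined cutting position. I could easily grab the plasma closest to the red cells and assume any equal area would do. But with 250 µL of healthy human venous blood on one design, the first 5 mm yields nearly twice the protein per area of the next 15 mm. The working cut there is 5 to 20 mm. My species, volume, device and storage all differ, so I'll treat that window as a first guess and find my own.

1. I'll load three strips from a single rat draw, 100 µL each, and store them for a week like the real samples.
2. Starting at the red-cell edge, I'll divide each plasma zone into consecutive 5 mm sections.
3. I'll elute the sections in equal volumes of PBS and compare total protein per area. These numbers must stay unnormalized, or I would cancel the very difference I'm looking for.
4. If recovery is elevated beside the cells, I'll leave that band out. Every experimental piece will have the same size and begin at the same distance, where the profile levels off.
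5. I'll measure total protein in every experimental eluate and compute response × (mean total protein across strips / total protein of this strip). On the human strips, this removes more than half the replicate CV of well-measured proteins, so it's the sensible correction to begin with. I'll check it on replicate rat strips.
6. I'll keep the raw responses. Diet could really change total plasma protein, and normalization would wipe that out.
7. If the group wants absolute concentrations, I'll verify each target against liquid plasma from the same draw, since tight replicates can still be biased.

It's tempting to let step 5 excuse a loose cut, but it isn't established that normalizing makes the first band equivalent to the rest. I'll section the three strips first and fix the template before the diets begin.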